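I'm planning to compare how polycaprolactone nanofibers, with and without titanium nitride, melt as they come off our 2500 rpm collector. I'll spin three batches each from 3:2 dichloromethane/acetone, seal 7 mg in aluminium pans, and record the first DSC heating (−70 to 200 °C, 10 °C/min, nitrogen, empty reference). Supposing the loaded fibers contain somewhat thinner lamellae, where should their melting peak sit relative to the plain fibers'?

The DSC registers heat absorbed as crystals melt, so I start with what sets their melting temperature. Thinner lamellae have more surface per unit volume and melt earlier, following the Gibbs–Thomson relation. Polycaprolactone typically melts near 60 °C, roughly 10 to 20 degrees below its equilibrium value, and that gap scales inversely with thickness. Thinning by 10% would therefore cost roughly 1 to 2 °C. Titanium nitride has no transition in this range, so its mass dilutes the peak area without itself moving the peak.

I wonder whether the first heating confuses things by retaining spinning history. But the question concerns fibers as collected, and melting them would erase the very lamellae of interest. Chain alignment can influence the peak, though both materials share the collector speed, and I have no particular reason to expect an opposing shift large enough to cancel the thinning. Residual solvent could depress melting, but dichloromethane and acetone escape such fine fibers quickly, and the loaded mats would need to retain appreciably different amounts, roughly at the percent level, to compete.

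Could heat transfer imitate the shift? A conductive filler might reduce thermal lag slightly. With matched 7 mg samples pressed into good pan contact and heated at the same rate, I would estimate a difference of a few tenths of a degree, which matters only if the thinning is very slight. If the lamellae were identical, I would expect nearly coincident peaks, with a smaller area per gram of composite at equal crystallinity.

I expect the loaded fibers to melt slightly below the plain ones, by roughly 1 to 3 °C for modest thinning, with both peaks around 55 to 62 °C. The first heating is the right scan for that comparison.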